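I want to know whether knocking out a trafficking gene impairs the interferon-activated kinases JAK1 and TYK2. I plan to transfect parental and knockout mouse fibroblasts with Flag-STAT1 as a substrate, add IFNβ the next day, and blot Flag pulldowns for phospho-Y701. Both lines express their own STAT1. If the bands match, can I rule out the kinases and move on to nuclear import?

Matching bands would not clear the kinases. Overexpressed STAT1 can be phosphorylated without added interferon, even without the receptor subunit IFNAR1, and this can hide a defect. The evidence is limited to unquantified blots in one mouse fibroblast setting, and constructs report properly elsewhere, but you already have a safer substrate.

Treat untransfected parental and knockout cells with or without IFNβ for one hour. Blot endogenous phospho-Y701 alongside total STAT1, since a knockout with less STAT1 could give a weaker band with normal kinases.

If the pulldown is essential, first run untransfected, control-plasmid and Flag-STAT1 samples, each with and without IFNβ, in parental and IFNAR1-knockout cells. A resting band specific to Flag-STAT1 in the latter identifies receptor-independent background. Accept the construct only if parental cells show little resting signal and clear induction. Otherwise, try less plasmid and retest, as that remedy is unproven.

Let the endogenous result direct the project. If induced phosphorylation falls relative to total STAT1, investigate the receptor and kinase steps. If it holds up, move on to import.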